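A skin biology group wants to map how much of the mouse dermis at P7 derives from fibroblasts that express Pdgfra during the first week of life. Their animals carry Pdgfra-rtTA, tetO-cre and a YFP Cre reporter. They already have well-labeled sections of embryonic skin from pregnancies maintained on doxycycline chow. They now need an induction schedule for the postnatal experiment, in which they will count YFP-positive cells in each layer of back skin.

Inject every pup intraperitoneally with 100 mg/kg doxycycline on the day it is born. The reason follows from how a cell becomes fluorescent.

A cell switches on YFP only if it contains rtTA and receives enough drug to make Cre. The observed contribution is thus roughly the true contribution multiplied by the probability of recombination. If that probability is one half, about half the lineage goes uncounted. Embryos receive the drug through the placenta, which explains the good embryonic sections. Birth ends that supply, and because pups do not eat chow, only milk remains. It probably delivers too little, and injecting the mother would still rely on it.

The schedule follows from this reasoning.

1. Because the mark is permanent, feed ordinary chow throughout pregnancy to exclude embryonic labeling.
2. Because dose scales with mass, weigh each pup at P0. Multiply 100 mg/kg by its weight in grams and divide by the concentration in mg/mL to obtain microliters. A convenient 10 mg/mL solution in sterile saline gives 13 µL for a 1.3 g pup.
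3. Because so small a volume is easily lost, inject through a 30-gauge or finer needle and look for leakage.
4. To continue exposure, feed the dam 625 mg/kg doxycycline chow from P0 to P7. Interpret the result as a week of labeling.
5. To establish background, examine undosed animals of the same genotype, where YFP cells should be rare.
6. To estimate efficiency, count the fraction of PDGFRα-positive cells with YFP. Score differentiation markers among YFP cells separately, since those proportions can look identical under sparse and thorough labeling.
7. If coverage is low, check injection technique before piloting repeated doses.

The support for direct dosing is qualitative and comes from lung. Maternal dosing might suffice in skin, so compare both routes in a pilot using separate litters.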